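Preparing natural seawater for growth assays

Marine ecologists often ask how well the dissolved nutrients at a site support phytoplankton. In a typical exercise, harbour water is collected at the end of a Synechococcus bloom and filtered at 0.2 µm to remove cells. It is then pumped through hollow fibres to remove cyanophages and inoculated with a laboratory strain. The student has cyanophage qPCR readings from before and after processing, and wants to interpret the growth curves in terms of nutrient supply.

A large percentage fall in viral genomes can leave the biological effect almost unchanged. Membrane pores vary around their nominal size, so particles that seem too large may pass. If a twentieth of a million infectious phages escape, fifty thousand remain to multiply, and the resulting collapse may be mistaken for starvation.

The proper membrane is therefore the most open one whose filtrate fails to infect a susceptible host. To find it, process a sample through successively lower cutoffs, concentrating tenfold at each and carrying the filtrate forward. Return all fractions to the original volume with virus-free seawater. Express removal as log10(feed concentration/filtrate concentration), and calculate exposure as concentration times the volume used per flask.

Next comes the decisive comparison. Grow the strain with each fraction, the feed or virus-free seawater, supplying ample nutrients throughout, and watch for lysis. Wherever infection persists, filter again or use a tighter membrane. Confirm the final choice with water processed exactly as it will be for the assay.

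A cutoff that suits one virus is weak evidence for another, and healthy cultures show only that no infection was detected.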